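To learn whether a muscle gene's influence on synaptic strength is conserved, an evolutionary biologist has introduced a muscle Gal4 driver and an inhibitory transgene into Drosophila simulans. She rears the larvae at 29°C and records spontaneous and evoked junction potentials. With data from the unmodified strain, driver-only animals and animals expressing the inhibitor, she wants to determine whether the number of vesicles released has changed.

Vesicle number is estimated as N = E/a, where E and a are mean evoked and miniature amplitudes. If the driver scales a by a fraction d, preserving E requires N/d vesicles. An inhibitor that abolishes this adjustment restores N, matching the unmodified strain despite a real effect. She should therefore test against driver-only animals without also requiring a difference from unmodified ones. The evidence comes from D. melanogaster, so she must measure d herself. Since heat can also limit compensation, she should repeat any deficit at 25°C and verify expression.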